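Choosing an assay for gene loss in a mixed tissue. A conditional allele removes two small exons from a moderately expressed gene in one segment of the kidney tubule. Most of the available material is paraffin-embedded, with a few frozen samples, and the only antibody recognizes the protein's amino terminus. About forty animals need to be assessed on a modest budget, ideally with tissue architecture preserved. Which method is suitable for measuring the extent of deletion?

Use BaseScope with a probe confined to the deleted exons. It detects short targets in paraffin while preserving architecture. Standard RNAscope needs roughly 300 bases or more, so its probe may extend into retained exons and pick up residual transcript in deleted cells. Your antibody may still detect a truncated protein.

1. Order a probe against the junction between the two floxed exons, and get a quote for all forty animals.

2. Pilot on two controls and two mutants using 5 µm sections, with Ppib and dapB probes to check RNA quality and background. If germline-null tissue is available, include it to measure the target probe's own background.

3. Identify the segment with a marker on the same or an adjacent section, such as LTL for proximal tubule, NCC for distal convoluted tubule or AQP2 for collecting duct.

4. Cut costs with tissue arrays, using two or three 2 mm cores per animal from the relevant zone and mixing genotypes on each slide.

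5. Count dots per cell blind in about 50 tubule profiles per animal, relative to Cre-negative controls. Some intact cells show no dots by chance, so simply counting blank cells overestimates deletion.

If that is too expensive, use genomic ddPCR for the recombined allele on paraffin curls, though other cell types will dilute the result. Laser capture restores segment specificity but is practical only for a subset. Use the frozen samples for RT-PCR across the deletion to confirm the expected transcript.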